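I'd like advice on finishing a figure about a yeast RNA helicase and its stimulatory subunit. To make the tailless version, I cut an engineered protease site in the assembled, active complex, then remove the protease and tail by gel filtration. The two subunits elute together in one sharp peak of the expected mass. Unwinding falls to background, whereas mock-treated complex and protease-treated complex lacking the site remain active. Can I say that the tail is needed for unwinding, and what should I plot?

Yes, that reading is sound for your assay conditions. A deletion can look falsely essential when the shortened enzyme is synthesized without a partner that protects it from aggregating, and co-expression is the check for that. You removed the tail from an already working complex, which stayed intact, so your shortened helicase was never without its partner.

Plot initial unwinding rates per helicase relative to the mock-treated sample, showing replicates and the uncleavable control. Put the gel filtration trace beside them, and state that unwinding in vitro requires the tail.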